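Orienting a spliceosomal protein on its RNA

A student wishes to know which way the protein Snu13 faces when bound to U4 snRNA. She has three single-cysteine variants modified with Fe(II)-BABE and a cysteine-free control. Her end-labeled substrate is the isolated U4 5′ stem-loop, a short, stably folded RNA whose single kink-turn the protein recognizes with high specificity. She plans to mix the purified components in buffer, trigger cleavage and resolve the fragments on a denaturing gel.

Her plan is appropriate. Purified reactions become troublesome when a protein of loose specificity meets a long, unstructured RNA, because the conjugate settles on many weak sites and cuts around them all. Dilute nuclear extract can then sharpen the result, probably by supplying proteins that cover those sites. Here the RNA is compact and offers one specifically recognized fold. Extract would have little stray binding to suppress, while bringing radical scavengers and its own unlabeled Snu13.

She should therefore fold the RNA, add just enough conjugate to occupy most of it as judged by a gel shift, and keep glycerol and other scavengers low. Fresh ascorbate and hydrogen peroxide start the reaction, which is kept brief and cold so that most molecules remain uncut. After quenching, she should run the fragments beside a ladder and a reaction containing mock-conjugated cysteine-free protein.

Bands reproducibly enhanced over that control, after correction for loading, mark backbone positions near each tether. Provided all three conjugates bind normally, comparing their patterns gives the orientation of the protein.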